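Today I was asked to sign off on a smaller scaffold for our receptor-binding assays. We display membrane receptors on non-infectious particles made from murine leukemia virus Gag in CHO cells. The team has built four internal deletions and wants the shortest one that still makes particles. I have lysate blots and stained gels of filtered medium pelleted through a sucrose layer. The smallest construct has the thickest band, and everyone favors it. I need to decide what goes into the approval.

What would put Gag in that tube? Particles would, but so might aggregates attached to bits of membrane small enough to get through the filter. A construct that makes no shells could therefore have the best band. My approval has to depend on electron microscopy, especially for the favorite.

I'll set up all four deletions with the full-length parent and empty vector in our CHO cells. Results from another expression system may not carry over. I'll repeat the transfections independently and reserve cells for fixation when we harvest at around 48 hours.

Stained pellets and blotted lysates aren't comparable, so I'll measure both with an antibody against a retained region. My figure will be 100 × (deletion pellet/lysate) / (parent pellet/lysate), under the heading "pelletable Gag released."

In thin sections, I'll go over the plasma membrane, the cell interior and the surrounding space. The parent should have dense spheres of around 100 nm. A deletion passes if its band is accompanied by rounded buds and free particles. If I find only long, dense plaques at the membrane, I'll suspect defective assembly regardless of yield. For constructs with faint bands, particles stuck on stalks would suggest failed scission, and particles inside the cell would suggest mistargeting. Expressed protein with no band or structures would suggest that assembly stops early.

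Wherever gel and sections conflict, I'll send the pellet for imaging, because a thin slice can miss uncommon or oddly shaped particles. I considered a protease digest or a myristoylation mutant as a shortcut, but vesicles full of Gag could behave just like particles in both.

The basis for my worry is narrow, qualitative and from HIV-1 Gag, so our favorite may be fine. If it makes only aberrant structures, I'll record that the deleted stretch is needed under our conditions, possibly just for folding. Then I can use pelleting to rank the constructs that passed.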